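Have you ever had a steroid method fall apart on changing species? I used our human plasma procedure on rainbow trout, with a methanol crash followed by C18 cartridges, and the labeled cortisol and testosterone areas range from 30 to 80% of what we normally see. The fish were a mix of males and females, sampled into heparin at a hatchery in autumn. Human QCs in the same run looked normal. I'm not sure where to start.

Species changes often do this. My best bet is ion suppression from lipids, since maturing autumn females carry abundant vitellogenin, a yolk lipoprotein.

Sort the areas by sex, then spike labeled standards before and after extraction into male, female and human pools, comparing against neat standards.

1. Low post-extraction signals mean suppression. Add phospholipid removal, or dilute the extract fivefold if sensitivity allows.
2. If only pre-extraction spikes are low, suspect pellet trapping. Use four volumes of methanol and re-extract the pellet.
3. Label in the flow-through means breakthrough. Halve the plasma and dilute below 10% methanol before loading.

If problems persist, extract twice with five volumes of MTBE. Your labeled standards may already be compensating, but confirm that with spiked trout QCs from both sexes before reporting.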